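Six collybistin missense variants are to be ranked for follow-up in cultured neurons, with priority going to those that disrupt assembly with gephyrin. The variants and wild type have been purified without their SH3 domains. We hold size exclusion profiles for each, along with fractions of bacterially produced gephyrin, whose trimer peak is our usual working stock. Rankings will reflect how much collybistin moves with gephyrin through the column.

No variant will be ranked until wild type assembles. With trimers in plain buffer, even SH3-deleted wild type elutes separately, so every variant would look defective. We will instead pool gephyrin's higher oligomers, near 1.2 MDa, and add Folch I brain lipids solubilized in 1% dodecyl maltoside. Either change permits assembly, and together they give the strongest signal. Proteins and lipid, each about 17 µM, will incubate for 30 minutes on ice before centrifugation and Superose 6 separation in 0.01% detergent. Each variant's void share will be compared with wild type's, alongside gephyrin-free lipid controls.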